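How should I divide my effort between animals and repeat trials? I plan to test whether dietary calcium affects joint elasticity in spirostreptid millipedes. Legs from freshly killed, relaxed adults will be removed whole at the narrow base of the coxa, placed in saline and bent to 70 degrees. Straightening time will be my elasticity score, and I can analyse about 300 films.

Your allocation assumes that one intervention has reduced a competing force to nothing. When an intervention is only partial, the surviving activity makes that force look unimportant. Bacterial geneticists face this with a traditional RNA polymerase mutant meant to stop binding a stress signal: its mild defect understates the binding site's role, possibly because some binding persists.

Here the intervention is detachment and the force is fluid pressure. The narrow coxa probably retains hemolymph, which each bend pressurizes. Your score would overstate elasticity, and a diet effect could reflect fluid retention. Leakage could also make successive trials slower, and extra replicates would cure neither problem.

Spend your first films checking whether these detached legs are still hydraulic. On both diets, record repeated bends in order, remove the coxa and retest, then isolate a joint by cutting the adjoining segments at mid-length. Sparse evidence suggests roughly thirtyfold slowing without the coxa and no extension in isolation. If you see that, drop straightening time as an elasticity score. If open joints recoil quickly, use those, favouring more animals over more bends.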